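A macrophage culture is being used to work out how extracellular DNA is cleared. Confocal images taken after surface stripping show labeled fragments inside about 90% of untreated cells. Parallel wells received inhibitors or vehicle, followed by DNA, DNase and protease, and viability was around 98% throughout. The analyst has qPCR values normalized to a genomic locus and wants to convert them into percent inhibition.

The calculation follows from adding up the DNA in a pellet. Suppose a fraction f of N cells each internalizes an amount q. The control then contains Nfq. A drug leaves a proportion r of that uptake, giving rNfq. If it also makes a fraction d of cells leaky, each retaining kq, it adds Ndkq. Dividing the treated total by the control gives R ≈ r + kd/f.

The second term becomes dangerous when uptake is confined to rare cells, since dividing by a tiny f turns slight damage into a large signal. These macrophages have f near 0.9. Even if all of the nonviable 2% were newly leaky and held as much DNA as healthy cells, they would add only about 0.02. There is no large pool of otherwise empty cells to swamp the measurement.

The ordinary calculation therefore applies. Divide each normalized treated value by its vehicle control, and report 100 × (1 − R) as percent inhibition, with the variation between replicates. As usual, support any pathway assignment with agreement between independent inhibitors.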